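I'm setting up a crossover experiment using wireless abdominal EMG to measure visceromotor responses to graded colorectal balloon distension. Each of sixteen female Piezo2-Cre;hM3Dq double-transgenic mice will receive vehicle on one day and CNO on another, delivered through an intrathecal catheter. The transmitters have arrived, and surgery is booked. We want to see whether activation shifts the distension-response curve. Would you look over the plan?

Change the animals before operating. Intrathecal CNO causes dyspnea in females of this cross, whatever you record, and reducing systemic doses has yielded no safe, effective alternative. Inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic wall of Piezo2-Cre mice carrying no hM3Dq allele, so that expression is limited to colonic afferents. Two months later, run your crossover with 2 mg/kg intraperitoneal CNO, monitoring respiration, then confirm ganglion labeling. Add males as positive controls, since the female curve may not shift. That expectation rests on limited saline-infusion data, and balloon responses could differ.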